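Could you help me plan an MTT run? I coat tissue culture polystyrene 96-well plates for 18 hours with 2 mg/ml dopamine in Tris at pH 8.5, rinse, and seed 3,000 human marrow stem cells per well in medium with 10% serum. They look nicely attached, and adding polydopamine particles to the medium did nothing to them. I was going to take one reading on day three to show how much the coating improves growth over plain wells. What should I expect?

Your cells sit directly on a substantial polydopamine layer, and your control plastic already grows them well. Expect better early attachment but slower division, so day three will probably read below control. Serum won't prevent this, and your particle test misses it because it needs contact with the coating.

Add readings at 6, 24 and 48 hours, with coated cell-free blanks, to catch the early lead reversing. Divide corrected absorbance by DNA-based counts from sister wells; I expect fewer cells, each normally active. Published results conflict, so check division yourself with EdU.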